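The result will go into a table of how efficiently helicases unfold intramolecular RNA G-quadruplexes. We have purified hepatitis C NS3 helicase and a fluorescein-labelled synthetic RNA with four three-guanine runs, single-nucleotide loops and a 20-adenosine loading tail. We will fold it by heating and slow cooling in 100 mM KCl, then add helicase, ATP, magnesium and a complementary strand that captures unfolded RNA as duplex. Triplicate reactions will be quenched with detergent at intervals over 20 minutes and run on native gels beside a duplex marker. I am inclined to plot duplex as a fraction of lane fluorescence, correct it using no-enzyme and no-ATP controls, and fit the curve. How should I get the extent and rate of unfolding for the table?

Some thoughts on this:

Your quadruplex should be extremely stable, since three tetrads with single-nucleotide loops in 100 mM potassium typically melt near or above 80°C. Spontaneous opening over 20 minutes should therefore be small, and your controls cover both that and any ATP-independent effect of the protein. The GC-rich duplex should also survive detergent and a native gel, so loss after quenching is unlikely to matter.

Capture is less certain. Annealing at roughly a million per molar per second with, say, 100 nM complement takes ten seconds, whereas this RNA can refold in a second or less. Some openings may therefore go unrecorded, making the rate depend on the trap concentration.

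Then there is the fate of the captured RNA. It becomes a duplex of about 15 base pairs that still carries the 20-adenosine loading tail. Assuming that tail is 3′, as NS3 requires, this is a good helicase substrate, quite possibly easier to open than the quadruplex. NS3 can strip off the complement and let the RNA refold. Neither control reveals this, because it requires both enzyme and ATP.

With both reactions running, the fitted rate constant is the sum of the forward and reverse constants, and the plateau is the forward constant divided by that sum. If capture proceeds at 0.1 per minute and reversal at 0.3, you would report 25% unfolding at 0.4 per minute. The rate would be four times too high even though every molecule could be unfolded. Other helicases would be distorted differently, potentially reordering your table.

Before choosing any kinetic model, though, I need to know what the starting material is. Four guanine runs cooled slowly in potassium can assemble with other strands as well as fold on themselves. Once opened and captured, both forms give an identical duplex. Given how stable the monomer should be, NS3 might dismantle only the multimers and still produce a convincing ATP-dependent curve. That is only a suspicion for this enzyme, but the duplex band cannot test it. Seeing which starting band empties can.

For the table, quantify monomer, duplex and any slower RNA as shares of total lane fluorescence, including at time zero. Calculate extent as one minus the monomer's share divided by its starting share, and fit its decay for an apparent rate, provided it exceeds the decay in the controls. Otherwise enter no detectable unfolding. Confirm the band assignments with protein-free RNA annealed in potassium and in lithium, which disfavours the multimers. I am confident this follows the right species, although refolding and product unwinding mean it measures only net unfolding.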